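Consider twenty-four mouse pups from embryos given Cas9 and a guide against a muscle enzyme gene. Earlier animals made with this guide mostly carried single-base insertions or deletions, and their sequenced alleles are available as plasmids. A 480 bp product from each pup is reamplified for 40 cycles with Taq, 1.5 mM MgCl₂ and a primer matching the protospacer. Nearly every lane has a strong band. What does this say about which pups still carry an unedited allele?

The telling detail is that the edits are single bases, which leave the primer an almost intact binding site.

Let w be the wild-type fraction, and r the efficiency of priming on mutant relative to wild-type template. Product is initially seeded in proportion to w + r(1 − w). Each new strand incorporates the primer, so its descendants match perfectly and amplify normally. By plateau, even w = 0 can give a strong band.

A band therefore indicates wild type only if r is well below the smallest w of interest, and mutant-seeded product stays undetectable. Hotter annealing and lower free magnesium can each reduce r. Heat can suffice at 16–30 cycles, but findings vary among laboratories, so measure both effects using the plasmids.

Run a temperature gradient alongside 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Fix dNTPs at 200 µM, because they bind magnesium. Too little magnesium also stops correct amplification, so the window is narrow, usually around 0.8–1.0 mM. Within it, discrimination can survive 40–45 cycles.

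Require three positive wild-type repeats and blank mutants, then check by mixing whether w ≈ 0.01 is detectable. Retest the pups and sequence those that lose only the inner band.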